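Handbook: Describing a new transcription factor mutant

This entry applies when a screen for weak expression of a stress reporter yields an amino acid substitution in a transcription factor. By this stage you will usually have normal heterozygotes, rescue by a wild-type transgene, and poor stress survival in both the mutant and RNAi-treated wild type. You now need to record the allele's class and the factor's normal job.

These results can arise from an inactive protein or from a gain of function that locks a signal-controlled factor into repression. Both prevent induction and reduce survival.

1. Knock down the gene in the mutant and wild type, with empty-vector controls. Reporter recovery in the mutant shows that its protein causes the dimness.
2. Verify depletion, because an unchanged reporter is otherwise uninformative.
3. Score survival separately, since it should recover only toward the null level.
4. Measure endogenous targets in stressed and unstressed nulls and wild type, because a substitution can misrepresent the normal role.

Leave the allele unclassified until then.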